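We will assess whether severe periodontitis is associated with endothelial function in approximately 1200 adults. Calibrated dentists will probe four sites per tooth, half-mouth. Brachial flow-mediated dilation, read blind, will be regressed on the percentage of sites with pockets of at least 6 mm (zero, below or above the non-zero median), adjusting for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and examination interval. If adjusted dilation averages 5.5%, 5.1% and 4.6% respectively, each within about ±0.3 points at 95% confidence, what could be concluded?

Your extreme groups differ by 0.9 percentage points, with a rough 95% interval of 0.5 to 1.3 if the estimates are approximately independent. The adjacent steps of 0.4 and 0.5 are individually less certain.

I considered whether the scoring could produce that gradient. A 6 mm threshold captures clearly diseased sites, and separating zero from two positive groups is sensible for such skewed data. Cut points chosen without reference to dilation won't manufacture an association. Half-mouth probing will put some affected people in the zero group, which would most likely shrink the contrast.

The groups could also differ in resting artery diameter, which expressing dilation as a percentage does not fully cancel. However, the same absolute expansion would require arteries about 20% wider to turn 5.5% into 4.6%. That is implausibly large after adjustment for sex, age and waist circumference, although a smaller difference could contribute. Residual differences in smoking intensity or general health could also explain part of the gap, which mainly limits a causal interpretation.

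You could conclude that more extensive deep pocketing is associated with modestly lower flow-mediated dilation, in a graded pattern, after adjustment for the listed factors. The most affected group has about one-sixth less dilation than those with no deep pockets recorded, consistent with poorer endothelial function. This would not establish that periodontitis causes the impairment or that treating it would restore function.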